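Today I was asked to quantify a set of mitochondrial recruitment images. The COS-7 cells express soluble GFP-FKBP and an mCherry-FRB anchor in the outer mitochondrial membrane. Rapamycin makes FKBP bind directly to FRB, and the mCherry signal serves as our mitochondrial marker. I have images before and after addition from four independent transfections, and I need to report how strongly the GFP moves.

Would a mask miss anything here? It would if the protein came on vesicles that parked alongside mitochondria. This GFP is soluble and binds the very molecule that I am using as the marker, so the two signals will coincide at optical resolution. Ordinary colocalization is appropriate.

I will subtract cell-free background, segment mCherry, and divide the summed GFP within that mask by the cell's total GFP. Then I will calculate each cell's change after rapamycin and summarize by transfection, giving four independent estimates of recruitment.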